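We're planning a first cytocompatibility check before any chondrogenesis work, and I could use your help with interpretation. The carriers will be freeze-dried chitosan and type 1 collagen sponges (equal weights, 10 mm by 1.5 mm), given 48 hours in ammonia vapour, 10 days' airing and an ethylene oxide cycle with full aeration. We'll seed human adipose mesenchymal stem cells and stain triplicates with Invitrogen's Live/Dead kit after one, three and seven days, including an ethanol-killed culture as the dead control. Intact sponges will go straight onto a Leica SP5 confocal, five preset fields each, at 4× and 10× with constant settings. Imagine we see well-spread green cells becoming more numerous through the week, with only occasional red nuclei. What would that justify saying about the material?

You could say that the sponges, as processed and sterilised, are cytocompatible with human adipose mesenchymal stem cells over seven days in vitro. They support attachment, spreading and high viability in the regions imaged, with increasing cell numbers consistent with proliferation.

Green calcein staining requires esterase activity and an intact membrane, while the red ethidium dye labels nuclei when membranes are damaged. Your ethanol-killed control checks that dead cells are detectable. Spreading shows that the cells can adhere to the material, and rising numbers in preset fields at constant settings argue against any important toxicity from residual acid, ammonia or ethylene oxide. Occasional dead cells are normal in a healthy culture.

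I did consider whether fluorescence from the sponge could mislead you, since collagen and chitosan can give some background and the scaffold can take up dye. To change your reading, though, that background would have to look like spread cells and multiply over the week, or be bright enough to conceal many dead nuclei. Scaffold signal follows the pore walls as fibres and sheets, and has no reason to form increasing numbers of cell-shaped objects. Collagen's own fluorescence is also strongest under ultraviolet or violet excitation and is usually faint beside calcein at 488 nm. The fact that you can pick out individual red nuclei shows that the red channel isn't swamped. It wouldn't alter my interpretation.

A fair wording would be: "Chitosan-collagen sponges supported the attachment, spreading and survival of human adipose mesenchymal stem cells, with increasing cell density and few dead cells over seven days." Counts of live and dead cells per field from the same images would put numbers on that statement. For a first check, this is a good result and enough to justify moving on to chondrogenesis.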